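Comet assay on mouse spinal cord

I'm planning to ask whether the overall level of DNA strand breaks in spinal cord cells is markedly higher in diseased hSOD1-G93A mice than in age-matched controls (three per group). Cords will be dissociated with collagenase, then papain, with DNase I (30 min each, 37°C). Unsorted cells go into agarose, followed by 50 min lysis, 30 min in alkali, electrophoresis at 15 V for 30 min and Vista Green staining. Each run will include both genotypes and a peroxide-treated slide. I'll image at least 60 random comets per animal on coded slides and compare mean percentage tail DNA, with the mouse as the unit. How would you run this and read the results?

Alkaline comets report strand breaks and alkali-labile sites, including any introduced during preparation. DNase I might therefore look worrying, but it is largely excluded from intact cells, and washing followed by EDTA-containing lysis removes and inactivates it. Both genotypes also share the hour of digestion, so modest handling damage is unlikely to hide a marked difference.

Process diseased and control cords side by side, confirm comparable viability, and keep the washed cells cold and in dim light. Hold lysis, unwinding, buffer depth and electrophoresis constant. Control comets should be mostly compact, and peroxide-treated cells should have obvious tails. Score the coded slides, average each animal's 60 or more comets, plot all six means and report the difference with its confidence interval, using Welch's t-test.

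Run it as planned. If the three diseased means lie well above the controls, overall strand breakage is higher in cells recovered from diseased cords. Similar, tightly grouped means argue against a marked increase, although three mice per group cannot exclude a small one.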